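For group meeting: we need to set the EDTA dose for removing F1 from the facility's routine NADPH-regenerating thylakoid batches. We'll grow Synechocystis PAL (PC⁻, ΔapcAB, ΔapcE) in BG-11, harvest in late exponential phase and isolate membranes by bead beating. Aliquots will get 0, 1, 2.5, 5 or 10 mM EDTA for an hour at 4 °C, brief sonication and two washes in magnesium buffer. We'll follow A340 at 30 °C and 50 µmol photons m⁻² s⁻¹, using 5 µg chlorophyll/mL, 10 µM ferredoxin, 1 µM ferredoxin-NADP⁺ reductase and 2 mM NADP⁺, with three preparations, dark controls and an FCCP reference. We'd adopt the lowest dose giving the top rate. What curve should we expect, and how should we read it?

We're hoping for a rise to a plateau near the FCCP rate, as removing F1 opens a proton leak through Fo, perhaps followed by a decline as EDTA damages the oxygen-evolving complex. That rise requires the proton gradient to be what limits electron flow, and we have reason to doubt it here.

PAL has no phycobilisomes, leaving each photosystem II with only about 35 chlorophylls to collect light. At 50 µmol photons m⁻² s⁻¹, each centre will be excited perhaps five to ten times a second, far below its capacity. That may make the rates and the gain modest, but it doesn't show that back-pressure is absent, since even slow pumping can build a gradient when there is no ADP to spend it on. Does light capture differ between the samples we are comparing? It could if EDTA washed antennae off the membranes, but PAL has none to remove. Equal chlorophyll should give essentially equal light capture at every dose and in the FCCP reference. That reference already tells us how much uncoupling can gain at this intensity, and it would also expose membranes with nothing to gain.

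We can go ahead at 50 µmol photons as planned. We expect the dark-corrected rate to climb with EDTA and then flatten. If it flattens near the FCCP rate, uncoupling is essentially complete, whereas a shortfall would suggest incomplete stripping or damage. We'll judge differences against the scatter among our three preparations and give the facility the lowest dose that reaches the top rate.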